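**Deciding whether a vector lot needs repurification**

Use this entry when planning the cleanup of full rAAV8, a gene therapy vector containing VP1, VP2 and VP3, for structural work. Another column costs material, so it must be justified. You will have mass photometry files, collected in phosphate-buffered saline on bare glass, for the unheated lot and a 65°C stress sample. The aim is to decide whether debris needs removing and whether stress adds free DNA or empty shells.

1. **Include negative masses before estimating debris.** They record particles leaving the glass. In these conditions, unheated full rAAV8 yields broad counts below 2 MDa at both signs even when ultracentrifugation finds no smaller material. Treating them as impurities wastes vector on needless cleanup.

2. **Calculate unbinding/(binding + unbinding) in mirrored capsid windows.** Heating this vector reduces the value from roughly 40% to 5% or below and suppresses the spread. The two samples thus have different backgrounds and must not be subtracted.

3. **Record matched buffer.** If it shows the spread, inspect the buffer and instrument. If the spread needs capsids and follows unbinding, the blank cannot correct it.

4. **Digest when unbinding is scarce or a distinct positive peak appears.** Stress can liberate genomes at about 0.7–1 MDa. Keep 17 μL sample, 2.0 μL 10× DNase I buffer and 1.0 μL Benzonase at 37°C for 30 minutes, beside a water-for-enzyme control. A genome-sized peak lost only with Benzonase is DNA.

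5. **Verify suspected debris in solution.** Use sedimentation velocity ultracentrifugation at 20,000 rpm and 20°C, reading 230 and 260 nm, because it does not depend on surface landings.

6. **Anchor any claim of new empties.** Loss of full capsids also raises the empty share. Use independently verified empty-free material or an internal standard, such as pBR322 plasmid on aminosilane-coated glass, repeating steps 1–3 on that surface. Compare digested and undigested portions, since nuclease reveals extra empties. Require a value above your full-only control's mean plus three standard deviations.

*What actually produces the spread, and would another explanation change these steps?*

Fleeting capsid contacts with glass are the best guess, although traces that escape ultracentrifugation could contribute. Either way, the counts alone cannot establish substantial contamination. Repurify only when digestion or sedimentation confirms an impurity in the unheated lot.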